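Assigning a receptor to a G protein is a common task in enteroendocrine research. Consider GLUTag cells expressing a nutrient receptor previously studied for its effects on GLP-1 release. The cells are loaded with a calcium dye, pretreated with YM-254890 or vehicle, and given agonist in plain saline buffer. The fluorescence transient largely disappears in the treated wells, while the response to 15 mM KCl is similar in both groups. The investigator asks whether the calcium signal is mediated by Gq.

Compare the treated and vehicle responses directly, and read the loss of the transient as evidence for Gq-mediated calcium mobilization.

Extra care is needed when YM is used in GLUTag secretion assays driven by forskolin/IBMX. There the inhibitor reduces the background stimulus response, even at 100 nM, and 300 nM phorbol ester (PMA) is the preferred starting stimulus. Here the agonist is applied alone and the endpoint is calcium, so no forskolin-driven secretion enters the comparison. The preserved KCl response also shows that the cells can still generate and report a calcium rise.

For each well, subtract resting fluorescence from the peak and divide by resting fluorescence. Subtract the corresponding value for a buffer addition, then calculate percent block as 100 × (1 − response with YM / response with vehicle). Summarize this across independent experiments. To establish a working dose, titrate from around 100 nM with 15–30 minutes of pretreatment and select the lowest concentration giving near-maximal block.

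State the conclusion in terms of calcium. Whether the receptor also controls GLP-1 release through Gq requires a secretion experiment.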